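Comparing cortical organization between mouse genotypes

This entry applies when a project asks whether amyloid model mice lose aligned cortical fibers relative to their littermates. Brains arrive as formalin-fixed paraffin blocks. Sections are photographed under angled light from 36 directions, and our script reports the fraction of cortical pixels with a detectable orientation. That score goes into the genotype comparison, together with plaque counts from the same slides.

1. Scan every animal's sections in paraffin, setting exposure on the waxed tissue. Xylene buries cortical orientations in noise, which can mimic fiber loss.
2. Confirm coherent cortical directions across adjacent sections. The benefit of wax is not well quantified, and white matter looks good even when cortex is unreadable.
3. Dewax and stain for plaques only afterward, because staining recovers just part of the cortical signal.
4. Compare genotypes using only the paraffin scans, and recut any sample already dewaxed. Mixing stages can turn a processing difference into an apparent disease effect.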